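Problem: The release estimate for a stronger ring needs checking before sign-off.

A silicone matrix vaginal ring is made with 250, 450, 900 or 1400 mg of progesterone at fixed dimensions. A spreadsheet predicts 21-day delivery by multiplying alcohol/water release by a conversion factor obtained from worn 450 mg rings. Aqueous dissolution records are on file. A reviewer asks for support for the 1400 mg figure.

Likely fault: The shared factor assumes that delivery keeps pace with sink release. Once progesterone saturates vaginal fluid, clearance from that fluid caps delivery, and the spreadsheet could be out by twofold or more.

Check: See whether the aqueous curves lie on top of each other, and whether worn 450 mg rings kept most of their drug and released far less than in alcohol/water. If so, provisionally enter the same released mass for 1400 mg. Confirm with worn rings at that strength, because saturation in glassware does not prove saturation in women.

Fix: Obtain residual assays across the loadings. Fit each sink profile with P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), constraining the burst P0 and the two pools to total the loading. Freeze the amounts and slow both rates by the divisor (1 + γ) that gives the observed mean release. Replace the single factor with a curve of γ against loading, used only within the calibrated range. Retain alcohol/water testing for batch control.

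Caution: The mechanism is inferred, with little independent confirmation. Loading still matters for rings nearing exhaustion.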